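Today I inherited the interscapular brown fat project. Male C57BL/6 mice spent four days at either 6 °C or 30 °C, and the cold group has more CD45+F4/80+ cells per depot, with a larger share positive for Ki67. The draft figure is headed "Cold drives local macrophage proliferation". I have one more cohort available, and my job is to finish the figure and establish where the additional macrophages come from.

Before asking where these cells came from, I need to know which ones are cycling. Monocyte-derived dendritic cells also express F4/80, and they expand in cold brown fat. Single-cell data put proliferation transcripts mostly in them and in type 1 dendritic cells, so our extra macrophages and our extra Ki67 could belong to different populations. An isotype control won't help, since the staining is real. Nor will monocyte fate mapping alone, since monocytes produce both cell types.

1. Splitting the gate matters most. I will remove eosinophils and monocytes, define macrophages as CD64+MerTK+, and find CD11c+MHCII+ dendritic cells among the rest. CD11b and CD209a will pick out the monocyte-derived subset. MHCII alone would also catch resident macrophages.

2. If I can get single-cell data, I will overlay Adgre1, which encodes F4/80, with Mki67, Top2a and Birc5. I will distinguish monocyte-derived dendritic cells (Cd209a, Itgam), type 1 dendritic cells (high Irf8), resident macrophages (Folr2, Mrc1) and lipid-handling macrophages (Trem2, Gpnmb).

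3. At each temperature, I will record every subset's count per depot, share of the gate (w) and cycling fraction (p). The pooled fraction is P = Σ(w × p), and each subset supplies w × p / P of the signal. A small, rapidly cycling subset can therefore dominate.

4. I will give the new cohort a two-hour EdU pulse on day four and back-gate labelled cells onto the identity markers. The heading survives only if labelling still rises once dendritic cells are removed.

I expect recruited macrophages alongside dividing dendritic cells. However, that expectation comes from transcripts in one depot at one time point, without flow confirmation or traced recruitment, and some macrophages may divide. For now, I will relabel both the counts and the Ki67 plot "F4/80+ myeloid cells" and name dendritic cells as likely contributors.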